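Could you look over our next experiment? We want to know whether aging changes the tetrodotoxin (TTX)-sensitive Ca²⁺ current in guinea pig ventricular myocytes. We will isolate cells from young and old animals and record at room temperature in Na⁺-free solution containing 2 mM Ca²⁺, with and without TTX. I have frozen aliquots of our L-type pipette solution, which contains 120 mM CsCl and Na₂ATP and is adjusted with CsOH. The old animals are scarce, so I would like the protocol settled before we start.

Save those aliquots for L-type work, and make a pipette solution based on impermeant N-methyl-D-glucamine (NMDG⁺). This matters more than anything else in the plan.

In a Na⁺-free bath, the slight permeability of Na⁺ channels to Cs⁺ allows an outward current that can cancel or exceed Ca²⁺ entry. Because TTX stops both fluxes, both end up in your difference trace. A modest decline with age could then look like complete loss. Internal K⁺ has the same drawback.

1. For the pipette, combine 150 mM NMDG, 5 mM EGTA and 4 mM Mg-ATP, which replaces your Na₂ATP. Reaching pH 7.3 takes almost one mole of HCl per mole of NMDG. If you overshoot, use Tris base, never CsOH, KOH or NaOH.
2. For the bath, combine 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, and add HCl to pH 7.4. Measure both osmolalities and keep the pipette's a little lower. Use these same solutions at both ages.
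3. After dialysis, step from a holding potential of −100 mV to voltages from −90 to −25 mV, every 5 mV. This range keeps L-type contamination low.
4. Run the series again in at least 10 µM TTX. Calculate density as [I(control) − I(in TTX)] / capacitance.
5. Review cells individually. Outward difference current or a negative reversal potential points to leftover permeant cations or drift, so extend dialysis and verify stability.
6. Verify that the current survives 100 µM Ni²⁺ and 1 µM verapamil and is lost on holding at −50 mV.
7. Compare the age groups across the full current–voltage curve.

Support for this approach comes from limited mouse work. Before using any old animals, try both pipette solutions on young guinea pig cells to see how much Cs⁺ hides in your preparation.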